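In an evolved strain of the yeast Yarrowia lipolytica growing on formate, oxidative stress hides the benefit of an NADP+-dependent formate dehydrogenase. The construct alone does not improve growth, but with an antioxidant that does not help the parent, it roughly doubles final optical density (OD). Dropping it after an ordinary growth test would discard a useful enzyme.

The engineered strain has more reactive oxygen species (ROS) than its parent on glycerol plus formate. Extra NADPH may cause that rise, perhaps through electron leakage or repressed antioxidant defenses, but this isn't established. Alternatively, the rise may be incidental, with formate's own oxidative stress and NADPH supply limiting growth separately. Either way, retest with an antioxidant.

Grow replicates of the parent and at least three independent engineered clones on formate, with and without 10 mg/L butylated hydroxytoluene (BHT). Vortex it in from a 10 g/L acetone stock, and match the acetone in controls. A benefit was hidden if the clones beat the parent with BHT, and BHT raises the clone-to-parent ratio of final OD beyond replicate scatter. Equal improvement is just general stress relief.

Results differ between labs: without formate, boosting NADPH lowers ROS in several microbes but raises hydrogen peroxide in Aspergillus nidulans. So check your parent and clones, with and without BHT. Stain with 20 µM dichlorofluorescin diacetate for 30 minutes and read fluorescence per OD (excitation/emission 485/535 nm), using glycerol plus formate if cells are scarce. This shows whether ROS changes, but not why. If BHT neither improves the clones' growth nor brings their ROS clearly below the untreated parent's, try another protection.

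Adding 10 µM menadione to precultures for six hours also improves the engineered strain's growth. For built-in protection, overexpress the superoxide dismutase SOD3 or the glutathione reductase GSR1 alongside the construct. Each lowers ROS and improves growth. Recheck ROS in combined strains, because in Aspergillus niger, glutathione reductase and NAD kinase each lower ROS but raise it together.

The hidden benefit is known for one enzyme in one yeast lineage at low density on 300 mM formate. It isn't established for other enzymes, hosts, substrates or dense cultures. The usual verdict is right if the enzyme is unexpressed or inactive: repair or drop it. Likewise, keep a construct that already gives the predicted gain without raising ROS.

If protection brings their ROS clearly below the untreated parent's, yet the clones do no better than the protected parent, examine enzyme flux, ATP supply and assimilation. If they win only with protection, keep the construct, add SOD3 or GSR1, and confirm the gain as dry weight per formate consumed.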